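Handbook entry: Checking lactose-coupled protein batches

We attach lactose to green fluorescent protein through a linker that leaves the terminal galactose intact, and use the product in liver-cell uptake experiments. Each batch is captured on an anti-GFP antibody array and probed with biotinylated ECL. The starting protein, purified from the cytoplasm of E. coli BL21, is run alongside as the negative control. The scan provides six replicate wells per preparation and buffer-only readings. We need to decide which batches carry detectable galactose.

A hasty reading could pass a failed batch because it is slightly brighter than one control well. You need a cutoff that allows for scatter, and the uncoupled protein is the right material for setting it.

Some galactose-free controls are unsuitable. Yeast-made glycoproteins showing only high-mannose glycans can bind ECL, GSL-1 and EEL, raising a cutoff enough to hide real positives. Reports differ between laboratories, and mannose is an unproven cause, so such controls need a binding check. Our protein, however, comes from BL21 cytoplasm and is not glycosylated. Coupling adds only the lactose derivative, so neither control nor product carries high-mannose glycans. Follow the ordinary procedure.

1. Use slides whose capture antibody has had its glycans oxidized and blocked. Otherwise, the lectin may bind the antibody itself.
2. Apply matching dilution series of coupled and uncoupled protein. Choose an input where the coupled protein's signal is still rising, because saturated spots make comparisons unreliable.
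3. Confirm equal capture with a second anti-GFP antibody. Coupling can mask an epitope, and poor capture would look like poor coupling.
4. Probe with ECL and compare the control with the buffer-only spots. This routine check reveals contamination or inadequate blocking, which you should resolve if the control is well above buffer.
5. Calculate the cutoff as the mean of the six control wells plus three standard deviations. This allows for normal variation between wells.
6. Pass batches whose replicates consistently exceed the cutoff. Since coupling is the only difference between the preparations, the added signal can be attributed to the attached sugar.

Record the input, capture signal and cutoff with each batch. There is no need to add mannose probes or prepare a digested control for this release check.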